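What looks like a property of cells may be their reply to our handling. Candida albicans mutants lacking the sugar trehalose die during dilution in saline, probably by osmotic shock. Dividing by an untreated control corrects the colony counts only if both groups suffer the same proportional loss.

Similarly, freshly replated MC3T3-E1 bone precursors activate a stress pathway for several hours, possibly because spreading stretches their membranes. A drug tested that day is compared with an already disturbed baseline. In each case, a control handled identically can still mislead.

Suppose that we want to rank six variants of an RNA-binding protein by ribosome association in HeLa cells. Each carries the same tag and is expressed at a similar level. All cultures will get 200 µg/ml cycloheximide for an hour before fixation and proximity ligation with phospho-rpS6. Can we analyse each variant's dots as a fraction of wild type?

That ratio assumes that a shared treatment of live cells affects all of them equally. The drug occupies the place of dilution or replating, and wild type is the disturbed reference. If it loses dots while a variant that binds independently of translation keeps them, the variant will falsely appear to bind better.

Strong, prolonged cycloheximide can indeed strip away this signal, and so can emetine, although the evidence covers one protein. Both bring on eIF2α phosphorylation, suggesting that initiation has stopped. Waiting, which helps replated cells, would only extend this exposure. Instead give 100 µg/ml for 15 minutes and fix at once. For each variant, calculate (treated − background)/(vehicle − background), using tag-only cells as background. Rank the variants once these values are near one and blots show baseline eIF2α phosphorylation.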